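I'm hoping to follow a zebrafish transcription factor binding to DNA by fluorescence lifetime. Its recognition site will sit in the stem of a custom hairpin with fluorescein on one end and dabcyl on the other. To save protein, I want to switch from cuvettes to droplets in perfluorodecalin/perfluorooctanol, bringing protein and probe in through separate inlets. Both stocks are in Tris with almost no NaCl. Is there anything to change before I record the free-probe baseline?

**Best answer:** Yes, change the buffer. A fluorescein/dabcyl hairpin is known to give a distorted decay at low salt in droplets with your carrier, even though its cuvette decay ignores the same salt change. At 150 mM NaCl, the distortion is gone. Cuvette controls could thus look fine while your droplet baseline misleads you.

Why would droplets matter? The likely cause is the water-oil interface, given how much surface they have for their volume, though material from the carrier, chip or tubing could be responsible instead. Your choice of buffer doesn't depend on settling that.

Use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in both inlets, with 1 µM probe, and confirm that the protein still binds at this salt level. Your sequence may behave differently, so share one equilibrated sample of folded probe between a cuvette and droplets and read both on the same instrument. Lifetimes or amplitudes differing beyond repeat scatter indicate a droplet effect. Once they agree, take your baseline in the 150 mM buffer.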